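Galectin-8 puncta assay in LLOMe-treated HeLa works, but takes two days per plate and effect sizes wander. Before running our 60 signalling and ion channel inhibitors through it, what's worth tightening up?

I'd tackle the wandering effect size first, most likely caused by variable LLOMe potency or cell density.

- Use single-use LLOMe aliquots and fix seeding density, passage range and timing.
- Titrate 0.1 to 1 mM for 30 minutes, choosing about 70% of maximal response so inhibition shows.
- Normalise to DMSO and LLOMe controls on every plate, include E-64d pretreatment (20 µM) as a protection control, and avoid edge wells.
- Automate puncta counts per cell, aiming for Z′ near 0.5 on three separate days.

For speed, batch 96-well plates and use a one-hour primary at room temperature. A stable fluorescent galectin line pays off if more screens will follow.

Counterscreen hits with LysoTracker and a cathepsin C assay, since many inhibitors are weak bases that can simply block LLOMe accumulation or activation. Co-stain calcium-altering hits for galectin-3, since galectin-8 recruitment can need local Ca²⁺, though this is uncertain for LLOMe. If only galectin-8 falls, check release of preloaded dextran before calling it protection.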